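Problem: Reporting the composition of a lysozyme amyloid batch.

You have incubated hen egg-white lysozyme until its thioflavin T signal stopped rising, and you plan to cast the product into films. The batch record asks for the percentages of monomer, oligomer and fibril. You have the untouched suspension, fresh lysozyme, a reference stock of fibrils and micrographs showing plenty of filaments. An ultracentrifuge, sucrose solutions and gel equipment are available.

The usual first attempt is to layer the suspension on sucrose and call the bottom band fibril. Dense oligomers can reach that same layer, however, and micrographs cannot divide its mass between the two. Such oligomers can stay in the supernatant during a short spin in plain buffer, so remove and measure the fibrils before running the gradient.

1. Resuspend the batch without sonicating. Keep some unspun for total protein and a comparison gradient.
2. Spin a known volume at 100,000g for 30 minutes in reaction buffer with no sucrose.
3. Draw off the supernatant and assay it beside the unspun sample by HPLC or densitometry. Calculate s as supernatant concentration divided by total concentration. This soluble share includes both monomer and oligomers.
4. Load the supernatant at once onto a 10–50% sucrose step gradient and spin at 113,000g for 4 hours. Give the unspun batch, fresh monomer and reference fibrils their own parallel gradients.
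5. Measure all fractions, including the bottom, by SDS-PAGE, and correct for their volumes. Use fresh lysozyme to locate the monomer zone, usually 10% sucrose or less. In the supernatant gradient, m is the share of recovered protein in that zone. Everything deeper counts as oligomer, even at 50% sucrose.
6. Record fibril as 100 × (1 − s)%, monomer as 100 × s × m% and oligomer as 100 × s × (1 − m)%. These always total 100, so separately compare protein recovered with protein loaded.
7. Inspect the bottom fractions from spun and unspun samples by negative-stain microscopy. If short fibrils escaped pelleting, extend the first spin and confirm that it clears the reference fibrils. Inspect the pellet too, and call it pelletable material unless it is clearly fibrillar.

Small or unstable oligomers may register as monomer. Evidence for hidden dense oligomers comes mainly from one γ-synuclein variant, so validate the spin for lysozyme and test each batch. If the unspun batch leaves nothing in the dense layers or pellet, the gradient alone will do.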